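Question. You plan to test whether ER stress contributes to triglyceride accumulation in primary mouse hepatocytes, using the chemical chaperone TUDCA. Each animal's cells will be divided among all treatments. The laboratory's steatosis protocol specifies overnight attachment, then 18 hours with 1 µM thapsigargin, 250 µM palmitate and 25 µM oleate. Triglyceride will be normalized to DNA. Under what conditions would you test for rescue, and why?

Model answer. Differences between mice will not confound treatment, because every animal supplies every group. The harder problem is that the protocol provides abundant raw material together with the stimulus under study. Where supply alone generates much of a product, cancelling the stimulus changes the total only modestly.

Fatty acids are the supply here, and thapsigargin is the stimulus. Triglyceride could stay high despite TUDCA, and a real role for ER stress would be rejected. Combined stress might additionally saturate the chaperone's protection, although that is conjecture.

Heavy palmitate loading can conceal rescue entirely: in human iPSC-derived hepatocytes, 500 µM TUDCA is effective at 0–50 µM palmitate but not at 200 µM. Whether mouse cells behave likewise must be established. I would therefore fix oleate at 25 µM and use 0, 50, 100 and 250 µM palmitate, crossing each with the presence or absence of thapsigargin and of TUDCA pretreatment. Subtracting the matched fatty-acid-only value gives the triglyceride that thapsigargin adds. I would select the lightest load with a clear increment, express rescue as a fraction of that increment, and confirm it in further animals.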